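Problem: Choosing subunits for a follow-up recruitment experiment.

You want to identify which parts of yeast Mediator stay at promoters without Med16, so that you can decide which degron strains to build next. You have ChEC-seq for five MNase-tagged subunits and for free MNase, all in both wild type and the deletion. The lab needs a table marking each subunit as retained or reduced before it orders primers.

What matters most: The table depends on the denominator. The deletion can raise free-MNase expression and cutting, even after depth scaling. Dividing by that control then pushes all five subunits toward "reduced" together, and a retained subcomplex disappears from your model. A doubling of control signal alone costs every subunit one log2 unit.

Procedure:

1. Compare fusion and free-MNase levels between genotypes on a western, and overlay the scaled control tracks. If either differs, continue with the internal reference below.
2. In each library, total the signal in the 500 bp upstream of every transcription start site, respecting strand. This is U.
3. Total the 500 bp centered on the same gene's transcription end site. This is T, which samples open DNA that should lack Mediator and underwent the same digestion.
4. Express both as counts per million and average concordant replicates.
5. Drop genes whose T falls below the level at which replicate ratios become erratic.
6. Compute E = log2(U/T), followed by D = E(deletion) − E(wild type), for each subunit.
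7. Give free MNase its own row, scored identically. Do not divide by it or subtract it. Its E should be low and similar in both genotypes, and clearly below each wild-type fusion.
8. Compare E between genotypes over predefined gene sets with a Wilcoxon rank-sum test. Repeat without end windows that overlap a neighbor's bound upstream region.

Filling in the table: Enter "reduced" when E falls clearly more than the control does, and "retained" when it holds up above background. Enter "unresolved" if the control shifts equally, the fusion cuts weakly, or lower signal accompanies lower fusion abundance.

Limits: These scores describe relative enrichment and can miss small losses. They fail if gene ends are bound or selectively change accessibility. Evidence for the approach is limited and does not cover single-gene calls, so check the decisive subunits by ChIP before building strains.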